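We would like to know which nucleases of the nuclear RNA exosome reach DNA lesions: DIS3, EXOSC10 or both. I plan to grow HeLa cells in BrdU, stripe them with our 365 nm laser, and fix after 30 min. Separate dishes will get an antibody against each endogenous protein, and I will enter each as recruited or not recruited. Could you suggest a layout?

A stripe appears in a stained nucleus when enough protein collects along the laser path to stand out from its surroundings. DIS3 does this clearly in untreated HeLa cells. EXOSC10 is heavily concentrated in nucleoli and its stripes are hard to image, so your plan could wrongly list it as not recruited.

Add 40 nM actinomycin D for the hour before irradiation. EXOSC10 then shifts to the nucleoplasm and forms prominent stripes. Stay at this low concentration, which preferentially inhibits RNA polymerase I, because polymerase II inhibition reduces recruitment of both nucleases.

Fix at 30 min as planned, and co-stain every dish for γH2AX. Find the tracks in that channel, then count how many contain the nuclease in 20–30 cells per preparation. Image a vehicle dish with the same settings to confirm that treatment improves EXOSC10 stripes on your microscope without strengthening γH2AX.

The treated dish cannot tell you how much EXOSC10 is recruited without the drug, so avoid ranking the two proteins. Set up DIS3 without pretreatment and EXOSC10 with and without it, and state the condition beside each entry.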